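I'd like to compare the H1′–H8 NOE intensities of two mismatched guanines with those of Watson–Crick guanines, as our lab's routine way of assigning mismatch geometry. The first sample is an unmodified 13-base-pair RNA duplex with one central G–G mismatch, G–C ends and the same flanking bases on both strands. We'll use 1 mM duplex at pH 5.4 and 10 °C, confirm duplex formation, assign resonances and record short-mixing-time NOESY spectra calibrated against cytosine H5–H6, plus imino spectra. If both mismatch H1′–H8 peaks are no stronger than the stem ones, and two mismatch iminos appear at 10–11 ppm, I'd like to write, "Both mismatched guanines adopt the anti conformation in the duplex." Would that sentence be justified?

The proposal rests on a sound distance contrast. H1′ and H8 are about 2.5 Å apart in a syn guanine and 3.7 Å apart in an anti one, giving roughly a tenfold difference in initial NOE buildup. Short mixing times limit spin diffusion, and confirming the duplex addresses hairpin formation. Guanine should also remain essentially unprotonated at pH 5.4.

The next issue is whether each guanine stays in one state. A G–G mismatch can pair with one base syn and the other anti. With the same flanking bases on both strands, the syn–anti and anti–syn arrangements should have similar energies, so each guanine could spend about half its time syn.

If exchange were slow, the syn resonances would give strong cross-peaks. If it were fast, each averaged peak would still be around five times the stem value. The proposed test would catch either case. Between those limits, however, H8 and H1′ magnetization dephases as the bases switch environments, and the cross-peaks broaden, lose height and can partly or wholly disappear into the baseline. A guanine that is syn half the time could then give a peak no stronger than a stem peak. Nothing stated excludes that regime at 10 °C, and the cytosine H5–H6 calibration cannot correct losses specific to the mismatch.

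The imino spectrum does not close this gap. Signals at 10–11 ppm are compatible with carbonyl-bonded or unpaired guanine iminos, including those of a syn–anti pair. They could also remain visible while H8 broadens, because the exchange regime depends on each proton's shift difference. Both proposed observations could therefore arise from a flipping syn–anti mismatch.

The sentence would not be justified on those criteria alone. I would require the mismatch H8 and H1′ linewidths and integrated intensities to be compared with the stem's, and the NOESY to be repeated at a higher temperature at which the duplex remains intact. The authors should assign both guanines as anti only if those resonances are sharp and fully accounted for, and their NOEs remain stem-like at both temperatures.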